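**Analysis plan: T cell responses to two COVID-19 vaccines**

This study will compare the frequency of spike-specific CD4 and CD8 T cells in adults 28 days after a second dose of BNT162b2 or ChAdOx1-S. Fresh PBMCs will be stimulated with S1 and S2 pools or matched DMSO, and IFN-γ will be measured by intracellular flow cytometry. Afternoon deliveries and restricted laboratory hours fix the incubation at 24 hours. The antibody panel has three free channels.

**Rationale.** At this duration, bystanders including MAIT, γδ T and NK cells are expected to supply most IFN-γ+ events. Their activation requires peptide recognition on classical MHC and IFN-γ receptor signalling, and it persists through both DMSO correction and CD69 gating. MAIT cells respond after either vaccine, so both groups need the same treatment. An eight-hour incubation would confine IFN-γ to conventional T cells, but the schedule rules it out. We will therefore separate the lineages, a practical approach whose advantage over standard gating has yet to be demonstrated.

**Gating.** The free channels will carry TCRγδ, Vα7.2 and CD161.

1. We will select live CD3+ lymphocytes, thereby omitting NK cells.
2. We will reject TCRγδ+ events.
3. We will reject events that are both Vα7.2+ and CD161-high.
4. We will define CD4+ and CD8+ populations among the remaining cells.

**Endpoint.** For each population, the response equals the IFN-γ+ percentage with peptide minus the IFN-γ+ percentage with DMSO, under identical gates.

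**Comparison.** We will report medians and interquartile ranges, and compare the vaccine groups by Mann–Whitney tests, separately for CD4 and CD8 responses.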